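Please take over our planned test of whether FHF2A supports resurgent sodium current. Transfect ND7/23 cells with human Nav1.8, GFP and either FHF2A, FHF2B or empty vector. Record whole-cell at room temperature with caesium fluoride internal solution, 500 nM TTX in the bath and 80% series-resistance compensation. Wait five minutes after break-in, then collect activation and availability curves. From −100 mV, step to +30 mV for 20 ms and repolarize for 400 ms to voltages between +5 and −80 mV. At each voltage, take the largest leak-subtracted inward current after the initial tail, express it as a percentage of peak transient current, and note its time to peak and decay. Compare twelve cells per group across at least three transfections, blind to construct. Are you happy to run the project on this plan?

Several features of the recording suit this question well. ND7/23 cells have their own sodium currents, but 500 nM TTX should block nearly all of them while sparing Nav1.8. Fluoride can shift gating over time, although the fixed wait makes that comparable between groups. Series-resistance error should be modest at typical Nav1.8 amplitudes with 80% compensation, and any endogenous FHF contribution is represented in the empty-vector group.

The harder issue is what the largest inward current after the tail represents. Human Nav1.8 inactivates slowly and can carry substantial persistent current. Some channels will probably still conduct after 20 ms at +30 mV, and at the less negative repolarization voltages they can stay open or sustain a window current. Linear leak subtraction will not remove this. Your rule would therefore return a resurgent amplitude even from a trace that simply decays towards a plateau.

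The controls do not fully cancel that contribution, because FHF2 isoforms can themselves change availability and inactivation in different ways. Groups could thus differ in ordinary late current, even after normalization to the transient peak. Your activation and availability curves will help locate the window current, and time to peak will flag suspect traces, but neither currently determines what gets counted. Resurgent current should grow again after the tail and then decline. Simply subtracting the current at 400 ms is an imperfect remedy, since a slow resurgent component may not have finished decaying.

I would run the recordings as planned, with one change to the scoring, fixed before unblinding. Count a current as resurgent only when it shows a distinct secondary rise above noise followed by decay, and report monotonic tails and plateaus separately as late current, keeping those cells in the comparison as having no detectable resurgence. I am fairly confident that the original rule risks mistaking altered inactivation for resurgence, although I cannot predict how large that error would be.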